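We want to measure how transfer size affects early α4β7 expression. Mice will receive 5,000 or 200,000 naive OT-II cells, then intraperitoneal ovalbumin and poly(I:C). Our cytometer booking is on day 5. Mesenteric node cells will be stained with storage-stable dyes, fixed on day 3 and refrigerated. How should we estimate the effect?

Reading an early response on day 5 would ordinarily worry me, because populations can change enough to erase it. After an essential gene is deleted in sperm precursors, for instance, deficient cells die and late samples understate the deletion. In your system, large transfers raise the α4β7+ fraction on day 3, but nodes left in the mouse until day 5 no longer show it.

That convergence requires a continuing response, and yours stops at fixation. Fixed cells cannot divide, migrate or differentiate, so these remain day 3 samples.

Keep your booking. Gate donor CD4 cells, calculate each mouse's α4β7+ percentage, and subtract the low-dose mean from the high-dose mean. Expect a positive difference, and report it with its confidence interval as the day 3 effect.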